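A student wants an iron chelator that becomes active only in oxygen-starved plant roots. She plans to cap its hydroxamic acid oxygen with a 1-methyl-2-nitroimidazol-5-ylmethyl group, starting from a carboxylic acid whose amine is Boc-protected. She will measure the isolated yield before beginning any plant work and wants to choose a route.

**Why might ordinary alkoxyamine coupling disappoint her?**
It requires the nitroimidazole alkoxyamine, which has proved unstable in use.

**What avoids that reagent?**
She can prepare the protected hydroxamic acid, add 1.5 equivalents of sodium hydride in dry DMF at −5 °C, then 1.1 of the chloromethyl nitroimidazole, and stir for 18 hours at room temperature. Runaway risk means small batches and no heating.

**What yield should she expect?**
The known 70–85% belongs to di-Boc panobinostat, so she should find her own figure by alkylating a little chelator first.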